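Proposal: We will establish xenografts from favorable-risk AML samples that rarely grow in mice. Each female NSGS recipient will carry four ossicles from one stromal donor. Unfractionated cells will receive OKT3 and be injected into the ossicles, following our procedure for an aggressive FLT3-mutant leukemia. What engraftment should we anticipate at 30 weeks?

Review: The procedure is borrowed from a case in which a strong competitor could conceal incomplete removal of a contaminant. Cells merely flagged for disposal probably persist better in a niche than in blood, and their survival may only become apparent once that competitor is gone.

Here the contaminants are patient T cells, which vigorous AML appears to suppress or outgrow. With your slow samples they can expand despite OKT3 after local injection, causing graft-versus-host disease before leukemia establishes. Some mice may therefore never reach week 30, and your engraftment rate could understate what the samples can do. The evidence is limited and other groups' experience varies, so test this with a weak sample, as the aggressive one offers little reassurance.

I recommend tail-vein delivery while OKT3 remains the sole T-cell control. Circulating AML colonizes established ossicles about as well, with no irradiation. Use 1 µg antibody per million cells for 15–30 minutes, and inject 0.4–1.0 million cells unwashed. Some samples will still fail. Score CD3-positive and myeloid human cells separately in monthly bleeds, then examine the ossicles themselves, where weak grafts mainly reside.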